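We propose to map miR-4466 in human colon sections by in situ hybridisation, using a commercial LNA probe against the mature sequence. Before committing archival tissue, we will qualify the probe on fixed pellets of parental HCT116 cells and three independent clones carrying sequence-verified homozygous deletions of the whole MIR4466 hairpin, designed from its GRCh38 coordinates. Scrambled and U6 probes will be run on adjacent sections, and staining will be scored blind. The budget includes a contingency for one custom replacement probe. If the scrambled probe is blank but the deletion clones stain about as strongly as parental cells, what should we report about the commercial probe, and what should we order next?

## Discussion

Staining that survives a knockout is usually taken to mean that the probe binds the wrong sequence and should be redesigned. Three independent, verified deletions make residual expression from the hairpin implausible, and clonal expansion would have diluted inherited miRNA. A blank scrambled probe argues against detection background, while U6 shows only that RNA is preserved and accessible.

Yet the probe could be binding its intended sequence faithfully if that sequence also comes from somewhere else. Mature miR-4466 is short and extremely GC rich, resembling stretches of ribosomal RNA expansion segments and transcribed spacers. Ribosomal arrays and other repeats are incompletely represented in GRCh38, so one annotated hairpin does not establish one source. Hybridisation in a section also cannot distinguish a mature miRNA from the same bases in a longer RNA or its fragments.

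Undiminished staining suggests that the deleted locus contributes little of the signal in HCT116. An abundant RNA carrying an identical or nearly identical stretch fits this better than a defective reagent does. A ribosomal origin is plausible, though unproven, and findings on whether ribosomal repeats supply such miRNAs are mixed across laboratories. The distinction matters because a target of about eighteen bases leaves almost no room to reposition a probe, so a replacement would probably recognise the same material. A precursor probe would answer a different question.

The report should say that the probe gives signal independent of the MIR4466 locus and is not qualified for mapping its product, while leaving open whether it recognises the intended sequence correctly. Hold the archival tissue and do not order the replacement probe. Search the mature sequence against the complete T2T-CHM13 assembly and the 45S ribosomal precursor, then spend the contingency on small RNA sequencing of parental and deletion cells. Persistence of the exact sequence in the clones would indicate another source that no probe against the mature sequence could exclude.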